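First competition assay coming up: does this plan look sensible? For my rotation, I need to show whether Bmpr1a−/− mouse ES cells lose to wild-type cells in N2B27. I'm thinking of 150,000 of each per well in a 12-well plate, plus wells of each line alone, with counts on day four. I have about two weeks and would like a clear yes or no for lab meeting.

Go down to 40,000 of each. It seems as though more cells should mean fiercer competition, but with this pair, fuller wells give weaker elimination. You could end up reporting a "no" that comes from your seeding.

That trend isn't consistent across labs, and you have time to test it. Plate equal mixtures at 40,000, 80,000, 160,000 and 320,000 cells in total, three wells apiece. Give each its own single-genotype controls at the same total, and refresh all the medium daily. Count on day three as well as day four.

Your score is the mutants' fold increase in the mixture divided by their fold increase alone. Remember that the mixed wells began with half as many mutants. A score under one means they are losing.

You may hear that dense wells run out of proline. That is plausible but unproven, and your plates won't test it.

If every score is about one, troubleshoot differentiation and medium with a known loser. If scores climb with seeding, show the whole series and use a sparse condition with healthy controls from then on.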